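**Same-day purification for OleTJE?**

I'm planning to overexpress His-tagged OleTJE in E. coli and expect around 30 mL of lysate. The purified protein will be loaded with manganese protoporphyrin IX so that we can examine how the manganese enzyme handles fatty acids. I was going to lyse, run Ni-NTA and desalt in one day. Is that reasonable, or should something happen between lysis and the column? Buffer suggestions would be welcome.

**Best answer**

One day is right for your purpose.

People who want ordinary, iron-containing OleTJE do need a step in that gap. E. coli cannot supply enough heme during strong overexpression, so even supplemented cultures give enzyme that is only about half loaded. They incubate clarified lysate with 0.02 mg hemin per mg total protein for 16 hours, which takes loading to around three quarters.

You are going to insert a manganese porphyrin, so the empty protein is your starting material. Adding hemin would use some of it up and put more iron cofactor into a sample where you want as little as possible. For the same reason, leave δ-aminolevulinic acid and hemin out of the medium, and skip ferrochelatase co-expression.

Here is one suitable purification.

1. Break the cells in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0.
2. Spin down the debris. Bring the supernatant to 0.1% (v/v) polyethylenimine to precipitate nucleic acids, and spin again.
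3. Put the cleared liquid onto Ni-NTA right away.
4. Wash with buffer containing 50 mM imidazole, then elute at 250 mM.
5. Exchange into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5, by gel filtration.
6. Measure heme by pyridine hemochromagen and protein by Bradford, and divide moles of heme by moles of enzyme.

Do that last measurement before adding the manganese compound. The cells make some heme of their own, and the nickel resin binds the tag whether or not the pocket is occupied. You need to know how much iron enzyme is present so that you do not credit its activity to manganese. Saving a portion without added porphyrin will give you a useful activity control.

Go ahead with the same-day purification and add no hemin.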